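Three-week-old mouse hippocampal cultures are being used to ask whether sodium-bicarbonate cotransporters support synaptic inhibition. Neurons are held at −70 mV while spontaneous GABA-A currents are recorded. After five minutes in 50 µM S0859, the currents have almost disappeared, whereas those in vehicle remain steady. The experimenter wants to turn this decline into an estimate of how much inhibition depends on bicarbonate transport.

Every GABA-A current is the product of a conductance and a driving force: I = g(V − E_GABA). At one holding potential, it follows that

I_drug/I_baseline = (g_drug/g_baseline) × (V − E_drug)/(V − E_baseline).

A transporter that alters anion gradients acts mainly on the second factor. However, 50 µM S0859 can bring the first close to zero within minutes, apparently by acting postsynaptically, while leaving glutamatergic currents intact. One measured ratio cannot determine two factors, and neither vehicle nor washout supplies the missing information.

Spontaneous currents add another unknown, because they depend on presynaptic activity. Remove it by silencing spikes with tetrodotoxin and delivering a fixed focal pulse of 30 µM isoguvacine. Do this before, during and after the five-minute treatment, in cultures of the same age.

To separate the remaining factors, note that current plotted against voltage has slope g and crosses zero at E_GABA. Record whole-cell at several voltages, with defined chloride and strongly buffered pH, and fit that line. A sideways shift indicates altered driving force, and flattening indicates lost conductance. Hence

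fraction blocked = 1 − g_drug/g_baseline.

Compare this with vehicle, since responses also run down. If there is extra loss, titrate gabazine to the same fraction and repeat the spontaneous recordings. A matching decline shows that receptor inhibition could suffice.

These equations cannot identify a transporter, so that requires a second intervention. Delete or knock down the candidate, verify impaired pH recovery, and measure resting pH, chloride and E_GABA, which may be unchanged. A drug effect surviving deletion does not require that isoform, although others could contribute. Transporter involvement follows only if a manipulation preserving GABA-A conductance reproduces the effect.

Evidence for the block is sparse, and its independence from transport inhibition is presumed, which is why both tests are needed. Until then, the decline is an effect of S0859 with receptor and transporter actions unresolved.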